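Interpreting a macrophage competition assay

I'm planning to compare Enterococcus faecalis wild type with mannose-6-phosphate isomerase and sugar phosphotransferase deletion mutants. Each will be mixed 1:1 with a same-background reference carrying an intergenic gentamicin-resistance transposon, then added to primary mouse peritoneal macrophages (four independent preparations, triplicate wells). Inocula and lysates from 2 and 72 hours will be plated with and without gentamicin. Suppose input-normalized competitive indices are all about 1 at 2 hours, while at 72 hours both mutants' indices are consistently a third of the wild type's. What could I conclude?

Let's start with what a competition assay needs from its reference. We might worry that the transposon carries a fitness cost, even at an intergenic site. But wild type and both mutants all face the same reference, so its fitness cancels when we divide a mutant's index by the wild type's. To manufacture a threefold difference, the marker would have to behave very differently depending on its partner, which is unlikely in a shared background.

Next, the usual macrophage protocol was built around bacteria that gentamicin readily kills outside cells. Enterococci are intrinsically somewhat resistant, and our reference is deliberately so. Here gentamicin is specified only for the plates, where we just need a concentration that separates marked from unmarked colonies. We shouldn't also rely on it to clear the wells, which calls for washing and an agent that affects both competitors equally. Selective survival of the reference would lower the wild type's index too, so it wouldn't by itself explain a mutant-specific deficit, although substantial extracellular growth would blur where that deficit arises.

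We also obtain the unmarked count by subtraction, which fails when that strain becomes rare. If wild type stays near 1, an index of a third leaves the mutant at a quarter of all colonies, which is comfortably measurable.

So we can conclude that both mutants are initially recovered about as well as wild type, suggesting normal uptake, but have a roughly threefold competitive disadvantage in persisting with macrophages by 72 hours. With extracellular bacteria controlled, that supports a contribution of both genes to intracellular fitness. The indices don't distinguish faster killing from slower replication, and complementation would tie each defect firmly to its deletion.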